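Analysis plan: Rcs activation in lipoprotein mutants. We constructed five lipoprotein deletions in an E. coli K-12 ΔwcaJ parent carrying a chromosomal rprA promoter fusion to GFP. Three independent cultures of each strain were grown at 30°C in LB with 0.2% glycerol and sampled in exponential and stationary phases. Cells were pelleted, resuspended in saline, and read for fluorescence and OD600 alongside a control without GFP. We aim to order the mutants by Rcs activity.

These readings arise when activated RcsB drives the rprA promoter and GFP accumulates inside the cells. They represent the culture as long as the pellet does.

In colanic acid producers, that condition can fail. Cells with anchored capsule may stay suspended and be poured away, even when their colonies look barely mucoid. Our strains, however, all lack WcaJ, which begins colanic acid synthesis. They can activate Rcs but cannot make the polymer, so the ordinary harvest is appropriate and no sedimentation or shedding measurements are needed.

We will analyze the existing readings as follows.

1. Subtract the saline blank from fluorescence and OD600.
2. Divide fluorescence by OD600, then subtract the corresponding value for the control without GFP.
3. Divide each result by the parent's mean for the same growth phase.
4. Report fold changes with confidence intervals, treating independent cultures as replicates.

We will rank the mutants separately for each phase, since their order may change, and leave differences within the experimental uncertainty unresolved.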